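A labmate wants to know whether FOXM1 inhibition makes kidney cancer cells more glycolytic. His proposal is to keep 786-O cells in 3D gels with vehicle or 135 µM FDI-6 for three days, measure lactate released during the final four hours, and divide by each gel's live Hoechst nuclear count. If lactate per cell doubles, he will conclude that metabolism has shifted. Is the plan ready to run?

The denominator alone could produce that doubling. This treatment leaves roughly half of gel-grown 786-O cells with no Hoechst-visible nucleus, so any lactate they release gets credited to their neighbors.

He should first view Hoechst together with transmitted light and calcein, which fills live cells. If treated bodies lack nuclei while controls stain well, he should try counting bodies. That remedy is unproven for these cells and needs blinded manual counts beside it. He should then divide lactate by the verified count, and accompany any nuclear sizes with the fractions of cells whose nuclei are undetectable or fragmented.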